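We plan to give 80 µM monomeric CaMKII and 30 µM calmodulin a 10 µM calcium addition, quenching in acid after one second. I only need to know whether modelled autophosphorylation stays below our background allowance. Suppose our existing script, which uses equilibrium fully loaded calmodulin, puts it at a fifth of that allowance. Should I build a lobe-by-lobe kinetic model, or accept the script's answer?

People often worry about phosphorylation continuing after the nominal endpoint, but your acid quench stops the enzyme.

Your script does assume that a multisite sensor equilibrates during a short exposure to scarce ligand. That can overcount fully occupied molecules, probably because the ligand is really dispersed over partly occupied ones. At your concentrations, expect about 100 times more autophosphorylation than full kinetics would give, even after the smaller, opposite error of letting only full calmodulin bind.

That would matter if you needed the yield, or had to show that it exceeded some minimum. You are asking whether it stays under a ceiling, though, and an estimate that errs high already does. A kinetic model would lower the number and return the same verdict. Accept the script's answer, and report that modelled autophosphorylation is below the allowance.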